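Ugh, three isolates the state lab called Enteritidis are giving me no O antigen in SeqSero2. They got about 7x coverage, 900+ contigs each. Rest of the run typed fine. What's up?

It's almost certainly the low coverage. At 7x, parts of the genome get few or no reads, which is why you have 900+ contigs. SeqSero2 calls the O group from genes in the rfb cluster, which is AT-rich and often underrepresented, particularly with Nextera XT, so the O antigen tends to drop out first. These results give you no reason to doubt the state lab.

The fix is to resequence those three to at least 30x, ideally 50x, which is about 240 Mb each, or 800,000 read pairs at 2 x 150. Check their library concentrations and fragment sizes first. If those look normal, they were probably underpooled and can go on the next run at a larger share. If they're weak, check the DNA by Qubit and remake the libraries. You can merge the old and new reads.

Meanwhile, if you gave SeqSero2 assemblies, try the raw reads in allele mode (-m a -t 2 for paired files), since assemblers discard thinly covered sequence. You can also run SISTR, whose cgMLST match may still place them, though expect a QC warning. An H result of g,m with no second phase, plus ST11 or a close partial match, would support Enteritidis provisionally.

If the O antigen is still missing at good depth, map the reads to the Enteritidis reference P125109 and look for a deletion in rfb, then ask the state lab whether they saw O:9 by agglutination or called the serovar from sequence.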